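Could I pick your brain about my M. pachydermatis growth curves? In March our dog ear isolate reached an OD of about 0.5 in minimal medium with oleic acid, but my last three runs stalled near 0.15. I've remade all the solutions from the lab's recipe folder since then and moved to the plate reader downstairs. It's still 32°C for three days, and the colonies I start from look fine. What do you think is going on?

My best bet is that the folder recipe differs from what you actually made in March, but rule out the reader first because that takes ten minutes. Read one well mixed culture and its blank on both instruments, matching wavelength, volume and path length correction. An OD of 0.5 in a cuvette can read about 0.15 in a 100 µL well.

If the readings agree, compare the recipe with your March notes, especially the final oleic acid concentration, detergent and pH. An early plateau suggests too little usable lipid, and units are an easy trap, since 0.1% oleic acid is about 3 mM, or three times a 1 mM recipe. If the folder calls for Brij-58, try 1% Tergitol NP-40 (not Nonidet P-40) alongside it. M. pachydermatis grows on oleic acid in Tergitol, but in Brij it may stop once carried-over lipid runs out. An old bottle of oleic acid could also have oxidised, even if your solution is new.

The other candidate is incubation, if the plate now lives in the reader. Check for evaporation and clumped cells, and resuspend before the final reading.

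Next run, compare your current medium with fresh oleic acid at 1, 2 and 4 mM, buffered to pH 6, plus any surviving March solutions. Include Dixon broth and cell-free blanks, and incubate a duplicate plate the March way. If only Dixon works on both plates, borrow someone else's base medium and restart from your frozen isolate.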